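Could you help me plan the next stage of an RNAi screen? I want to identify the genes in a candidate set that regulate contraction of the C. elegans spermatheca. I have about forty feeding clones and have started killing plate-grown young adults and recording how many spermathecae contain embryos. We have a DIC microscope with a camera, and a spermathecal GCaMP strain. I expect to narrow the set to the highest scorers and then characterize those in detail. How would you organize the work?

The most important change is to film the ordinary scorers too. A knockdown can have normal occupancy after life on a plate and still fail most transits when immobilized. Crawling may help expel embryos, and if so, larger counts will not reliably uncover the weakness.

1. Finish scoring beside empty vector and plc-1 RNAi, which should approach full occupancy. Promote clones with increased occupancy or embryo fragments.
2. Schedule movies for the remainder as well, beginning with paralogs and pathway partners of hits. Anything you cannot film stays unresolved.
3. Immobilize live young adults using 5% agarose pads and 0.05 µm polystyrene beads. Controls should almost always complete transit, so fix the mounting first if they do not.
4. Capture one of the first three ovulations, ideally the first, at one frame per second until exit or for 30 minutes. DIC should be enough, and GCaMP adds calcium information.
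5. Assign each transit an outcome: successful, trapped behind a closed valve, returned to the gonad arm, or retained with the valve open.
6. Time entry from its start to distal neck closure, dwell from neck closure to valve opening, and exit from valve opening to closure behind the embryo. Early opening makes dwell negative. Keep unfinished transits as failures, because timing only successes can hide defects.
7. Set animal numbers using (1 − p)^n, the chance of seeing no failures in n worms at failure rate p. Five animals miss a 60% defect 1% of the time, but a 30% defect 17% of the time. After any abnormality, film at least ten in total.
8. Test failures against identically mounted controls with Fisher's exact test, and compare timings. Reject a gene only if counts and movies are both normal, allowing that RNAi may be partial.

Report both assays, since slow but successful transit also raises occupancy. Evidence for outright misses rests on one gene, and sensitivity to mounting could also explain them, so describe hits found only in movies as defective under immobilization.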